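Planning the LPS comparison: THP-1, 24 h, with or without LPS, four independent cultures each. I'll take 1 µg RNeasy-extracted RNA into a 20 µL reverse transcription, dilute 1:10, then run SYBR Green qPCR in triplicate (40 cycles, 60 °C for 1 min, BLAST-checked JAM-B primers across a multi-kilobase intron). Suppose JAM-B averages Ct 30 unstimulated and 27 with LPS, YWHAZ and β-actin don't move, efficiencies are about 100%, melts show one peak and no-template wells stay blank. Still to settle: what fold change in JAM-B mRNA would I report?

Let's follow a THP-1 cell through the day. Within minutes of meeting LPS it starts signalling through TLR4, within hours it is secreting cytokines, and by 24 h it is responding to those too. That late state is the one we chose to measure. The cell may also have become stickier, so collecting only the suspension could leave strong responders behind. We avoid that by lysing attached and floating cells together. A few minutes of spinning is unlikely to shift a transcript severalfold, and once the guanidinium buffer arrives, transcription and RNA decay stop.

The cell also releases its genomic DNA, and some will survive the column. Could we be counting that as JAM-B message? At Ct 30, a little amplifiable DNA could matter, but our primers sit kilobases apart on the genome, and a one-minute extension copies that distance very poorly. Any long product would probably also melt differently. We would need an intronless copy or another short genomic target, which the BLAST check and single peak make unlikely. The blank wells don't test for genomic DNA, but the primer design deals with it.

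Could activation have moved our baseline instead? Both references hold steady at equal RNA input, and they would have to conceal a large, matching shift to explain three cycles.

So we take ΔΔCt as 27 minus 30, or −3, and with doubling each cycle we get 2³. We report about an eightfold increase in JAM-B mRNA after 24 h of LPS, normalised to YWHAZ and β-actin.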